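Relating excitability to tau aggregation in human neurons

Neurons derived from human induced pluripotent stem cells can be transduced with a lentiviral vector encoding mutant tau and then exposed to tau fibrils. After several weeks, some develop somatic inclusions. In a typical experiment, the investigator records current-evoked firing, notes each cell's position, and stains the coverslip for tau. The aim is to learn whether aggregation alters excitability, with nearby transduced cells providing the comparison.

Choose the stain through a pilot, and test the neighbours against unseeded tau-expressing cultures before treating them as unaffected. Simply extracting and accepting AT8-negative cells can mislead, because extraction can hide widespread seed-induced staining in P301S transgenic mouse neurons. When a fraction f of controls is equally impaired, only (1 − f) of the true difference remains. However, viral overexpression can make unextracted AT8 high even without seeds. The evidence is narrow and laboratories differ, so verify staining and function in your own cells.

Begin by fixing seeded and unseeded transduced cultures in 4% paraformaldehyde without detergent. Permeabilise, then label with AT8 and a neuronal marker. For the main experiment, record from mutant-tau and wild-type neurons, both seeded and unseeded. Image somata and neurites at a sensitive exposure, add a lower one for inclusions, and hold both constant.

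If pilot AT8 is high regardless of seeding, classify recorded cells blind as inclusion-bearing or inclusion-negative with MC1, pFTAA or extraction. Omit an early-pathology class, since diffuse signal cannot be attributed to seeding.

If the pilot separates the cultures, leave recorded coverslips unextracted and confirm insoluble aggregates on extracted sisters. Derive limits for somatic intensity, neuritic intensity and puncta density from identically processed unseeded transduced neurons, provisionally at their 95th to 99th percentiles. Without seeing the recordings, assign cells to three classes: dense somatic inclusions, early diffuse or punctate pathology, and baseline signal throughout the soma and traceable processes. Also analyse firing against continuous AT8 burden, remembering that AT8 neither identifies oligomers nor excludes all abnormal tau.

On either route, compare classes within coverslips and try several thresholds. Negative neighbours that fire differently from unseeded transduced cells may reflect undetected pathology or network effects. Where negative cells are scarce, reduce the seed dose or incubation time. If that fails, unseeded cultures can provide the reference, although they cannot establish cell autonomy.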